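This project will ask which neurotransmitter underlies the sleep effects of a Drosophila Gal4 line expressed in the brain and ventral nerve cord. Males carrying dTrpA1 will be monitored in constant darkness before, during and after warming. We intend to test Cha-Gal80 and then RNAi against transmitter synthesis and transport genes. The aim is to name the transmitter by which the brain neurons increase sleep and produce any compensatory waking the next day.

**Rationale.** We will establish whether the two phases need the same cells before assigning them a transmitter. For one such driver at least, they do not. In males in constant darkness, suppressing its cord expression with tsh-Gal80 preserves marked sleep induction and eliminates the subsequent drop. Cha-Gal80 largely removes both phases in that line, so relying on it alone would make two effects look like one cholinergic circuit. Driver-only and effector-only flies cannot expose the difference either.

**Groups.** Driver plus dTrpA1 males with and without tsh-Gal80 will run simultaneously, each alongside parental controls. GFP reporter flies will be imaged at identical confocal settings to verify that Gal80 suppresses the cord pattern and spares the brain.

**Schedule.** Recording will cover one baseline day at 22°C, 24 hours at 29°C and one recovery day at 22°C.

**Outcomes.** For each fly, the activation change is warm-day sleep minus baseline sleep, and the recovery change is final-day sleep minus baseline sleep. Each will be assessed against both parental controls. We will estimate the difference between the Gal80 and non-Gal80 effects directly, with a confidence interval for each phase. Significance in one genotype and its absence in the other will not count as a difference.

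**Interpretation.** Recovery will be interpreted only if induction is comparable, because weaker induction could conceal a real rebound. A drop that persists unchanged under verified suppression does not need cord expression, although that would fall short of demonstrating homeostasis. A reduced or absent drop will be attributed at least partly to tsh-Gal80-sensitive cells. These would probably be cord neurons, but could be peripheral sensory neurons.

**Transmitter tests.** Every knockdown will be scored on both outcomes. If tsh-Gal80 separates the phases, we will screen for the sleep-inducing transmitter in the Gal80 background and pursue the drop as its own phenotype, without calling it compensation by the brain neurons.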